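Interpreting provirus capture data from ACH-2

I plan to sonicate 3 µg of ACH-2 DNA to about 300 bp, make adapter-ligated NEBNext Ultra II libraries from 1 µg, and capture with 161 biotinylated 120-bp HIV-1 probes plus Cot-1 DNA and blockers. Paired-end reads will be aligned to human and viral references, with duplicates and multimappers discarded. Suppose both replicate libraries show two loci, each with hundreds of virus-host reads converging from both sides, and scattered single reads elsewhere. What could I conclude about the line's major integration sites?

Library ligation can occasionally join unrelated viral and human fragments, so could that mimic an integration site? Such joins draw their human partners from across the genome and would give scattered single reads. With PCR duplicates removed, hundreds of reads represent many independent molecules. Chance ligation would not put those at the same position, from both sides, in two separate libraries. It may explain the singletons, which could also be rare real integrations, but it cannot explain the clusters.

You could conclude that your ACH-2 culture has two major integration sites in uniquely mappable DNA, located where the left and right virus-host junctions converge at each locus.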